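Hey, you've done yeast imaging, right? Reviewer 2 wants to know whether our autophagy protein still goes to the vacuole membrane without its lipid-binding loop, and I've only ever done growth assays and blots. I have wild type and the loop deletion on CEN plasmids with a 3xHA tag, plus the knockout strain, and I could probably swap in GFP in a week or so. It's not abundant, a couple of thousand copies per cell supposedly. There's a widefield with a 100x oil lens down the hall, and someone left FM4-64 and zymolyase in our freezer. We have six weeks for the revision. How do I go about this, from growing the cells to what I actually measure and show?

I'd image live GFP fusions, since HA immunofluorescence is difficult at that abundance and preserves vacuoles poorly. Processing can also wash out cytosolic or bound protein, faking or hiding targeting. Not every protein is affected, so check any fixed result against live cells. Keep the native promoter, transform the knockout, and confirm wild-type rescue and comparable full-length expression by blot.

Grow in selective synthetic medium to OD600 0.5, with extra adenine if ade2. Label with 8 micromolar FM4-64 for 20 minutes, wash and chase for an hour. Image on concanavalin A-coated glass before and after one to two hours of nitrogen starvation. Try 0.5 to 1 second exposures, GFP first, including untagged FM4-64-stained cells for background.

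Measure rim-to-cytosol intensity using FM4-64 outlines, in 100 cells from each of three transformants. Show identically scaled images, line profiles and replicate means. Clone mNeonGreen versions in parallel in case GFP is too dim.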